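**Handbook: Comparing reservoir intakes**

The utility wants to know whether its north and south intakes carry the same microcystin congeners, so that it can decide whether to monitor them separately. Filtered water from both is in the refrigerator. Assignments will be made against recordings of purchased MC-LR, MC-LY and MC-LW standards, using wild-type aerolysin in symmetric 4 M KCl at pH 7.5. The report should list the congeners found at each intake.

1. Record references at about 50 nM MC-LR and at most 25 nM MC-LY or MC-LW. Aerolysin captures and retains them so well that excess creates two-level, often persistent blockades, spoiling the peaks behind every assignment.
2. Apply 160 mV throughout, so hydrophobic congeners leave sooner.
3. When counts are low, read the trace, since occupied pores also count slowly. Dilute and recheck voltage for stepped or stuck events, even at these provisional loadings. Extend clean recordings.
4. Compare intakes using single-level blockade peaks confirmed by spiking, because reservoir water can shift them.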